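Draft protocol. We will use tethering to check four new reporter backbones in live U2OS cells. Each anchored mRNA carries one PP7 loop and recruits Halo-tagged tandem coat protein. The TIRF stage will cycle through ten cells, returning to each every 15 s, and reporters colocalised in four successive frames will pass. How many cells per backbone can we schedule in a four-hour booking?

Comments. Your throughput comes from leaving each specimen unwatched most of the time, which sacrifices any effect shorter than the absence. Yeast silencing offers a similar warning: it strongly blocks T7 polymerase soon after induction, but looks weak if judged much later, possibly because leaks accumulate.

Here binding will begin and end while the stage is elsewhere, and good backbones will fail. Additional cells cannot correct that. Despite its nanomolar affinity, the protein stays about 3.6 s per visit, and the loop is occupied again and again. Budget accordingly:

1. Stay on one field for five minutes, imaging every 2 s with about 100 nM Halo ligand.
2. Pass mRNAs showing at least one 8 s colocalisation, using cells with more than 15 mRNAs.
3. Allow at most 48 fields, less setup time. Including a no-loop control, that means about nine per construct at best.
4. Book separate sub-second movies if you need dwell times.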